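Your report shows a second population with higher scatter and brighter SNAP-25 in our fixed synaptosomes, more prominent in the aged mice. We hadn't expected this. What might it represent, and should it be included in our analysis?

The likeliest explanation is doublets or small aggregates of synaptosomes. Several particles measured as one event give both higher scatter and more SNAP-25 signal. Even unfixed synaptosomes aggregate, and formaldehyde fixation in suspension adds clumping, even when brief, cold and quenched. I would keep this population out of the main single-synaptosome analysis for now, but report its frequency for each animal. The age difference could reflect stickier material, more debris or a different concentration during fixation.

Two other possibilities deserve checking. Synaptosomes may be associated with myelin or autofluorescent material such as lipofuscin, which accumulates with age. They could also be larger individual terminals, in which case excluding them would discard real biology.

I would check in this order:

- In the existing data, plot SNAP-25 against scatter and inspect pulse width, if recorded. Wider pulses support clumping, although small doublets often escape this test.
- Run unstained young and aged samples. Signal in the same region, especially across several channels, indicates autofluorescence, which a far-red label can reduce.
- Run a dilution series at low flow rate. If the population's share falls, separate particles are crossing the laser together and you should acquire more dilute samples. Aggregates will persist.
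- Image the sample, or ideally the sorted population, with bassoon and a myelin marker. This helps distinguish clusters, attached debris and single large terminals, with electron microscopy as the fallback.

For the next preparation, process both ages together, fix at the same low particle concentration and minimize pelleting and delays. If you used formaldehyde, try the fully quenchable crosslinker EGS at 2 to 2.5 mM in PBS (no Tris) for 10 minutes, then 50 mM glycine for 30 minutes at 4°C. Check that SNAP-25 still stains, and compare scatter with an unfixed aliquot to see whether fixation still adds clumps. That comparison misses existing aggregates, so include two differently labeled aliquots mixed before pelleting and fixation, since enrichment of dual-color events in this gate reveals aggregation or coincidence.

If the events prove to be single terminals, include them as a separate subpopulation. Otherwise, exclude them using the same gate for both ages. In either case, run the age comparison with and without them, using the mouse as the replicate. An increase that appears only when they are included should not yet be interpreted as more SNAP-25 per terminal.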